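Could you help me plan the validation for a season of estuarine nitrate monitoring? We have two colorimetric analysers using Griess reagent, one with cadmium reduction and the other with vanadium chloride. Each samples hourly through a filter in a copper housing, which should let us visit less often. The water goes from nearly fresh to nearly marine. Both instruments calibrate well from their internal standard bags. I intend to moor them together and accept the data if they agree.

Replace both copper housings before you do anything else. They can make both instruments read low, so agreement would prove little, and your bagged standards never touch them. Losses could be roughly a third with vanadium and anywhere from a fifth to most of the signal with cadmium.

The working explanation, which has not been directly confirmed, is that Cu(I) consumes the diazonium intermediate on its way to becoming dye. Vanadium makes Cu(I) from dissolved Cu(II). Trouble starts near 2 µM, which a small volume trapped against copper can exceed within minutes. With cadmium, the estuary's thiols and chloride appear to stabilise the Cu(I).

Here is the order I would work in.

1. Fit 0.45 µm polyethersulfone filters with plastic holders and guards. Check the mooring for copper alloys and copper paint near the inlets. An open copper cage may interfere less, but I cannot give you a safe clearance.
2. Budget for regular filter changes. Visit frequently at first to learn the interval, and consider mechanical cleaning if it proves too short.
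3. If you still want a biocidal housing, collect fresh site water at low, middle and high salinity. On each analyser, measure replicate portions through that housing and through plastic, allowing the real one-hour wait.
4. Express the bias in percent as 100 × (candidate/plastic − 1). A deficit beyond the replicate scatter rules the housing out. Avoid correcting by a constant, because the deficit usually grows with salinity.
5. Also challenge any copper housing with nitrate in artificial seawater containing 8 mg/L glutathione. Plain seawater standards and Cu(II) additions can give the cadmium instrument a false pass.
6. During the season, collect bottles clear of both inlets at the moment of sampling, across the tide. Plot each analyser's percentage difference from the bottles against salinity, and base acceptance on that.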